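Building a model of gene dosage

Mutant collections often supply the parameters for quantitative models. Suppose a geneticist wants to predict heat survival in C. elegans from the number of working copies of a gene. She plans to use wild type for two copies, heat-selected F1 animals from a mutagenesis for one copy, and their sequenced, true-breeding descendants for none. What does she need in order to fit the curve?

She needs a one-copy value that belongs to that gene alone. In C. elegans, some recessive mutations in separate genes produce a phenotype when jointly heterozygous. Descendants can keep one and lose the other, a course inferred from only one iodide-selected isolate but worth allowing for under heat. Her curve would then credit one gene with the effect of two.

She should sequence the earliest stocks, keeping heterozygous calls, and recreate the leading allele by CRISPR in unmutagenized worms. She should then measure heat survival in the engineered heterozygotes and homozygotes and fit the curve to those values.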